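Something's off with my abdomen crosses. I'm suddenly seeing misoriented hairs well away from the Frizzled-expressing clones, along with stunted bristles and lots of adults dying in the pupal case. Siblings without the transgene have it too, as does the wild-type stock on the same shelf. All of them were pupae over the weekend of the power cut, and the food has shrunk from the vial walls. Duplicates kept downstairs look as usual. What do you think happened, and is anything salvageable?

Your pupae most likely overheated during the power cut. Heat during pupal development can disturb hairs, stunt bristles and prevent eclosion, and the affected wild types and healthy downstairs duplicates point to that shelf. The shrunken food suggests drying as well, which probably added to the deaths. Check any temperature log, including for an overshoot when power returned.

The stocks should be recoverable, but this cohort is unsuitable for polarity scoring, even where flies look normal.

- Exclude all experimental vials exposed that weekend, including those containing larvae. If you use hs-FLP, the heat may also have induced extra clones.
- Reset the crosses from the downstairs stocks on fresh food, at 25°C and about 60 percent humidity.
- Transfer any irreplaceable survivors to fresh vials and check for larvae. Heat can sterilise males, sometimes temporarily, so pair surviving females with unexposed males if necessary.
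- Keep data from flies that eclosed before the cut.

Before trusting the shelf again, put a battery-powered temperature logger there with a vial of unexposed wild types, and run the important crosses downstairs meanwhile. Normal offspring would support a one-off event. If the defects recur, check the thermostat and humidity, then compare the same food batch in both rooms.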